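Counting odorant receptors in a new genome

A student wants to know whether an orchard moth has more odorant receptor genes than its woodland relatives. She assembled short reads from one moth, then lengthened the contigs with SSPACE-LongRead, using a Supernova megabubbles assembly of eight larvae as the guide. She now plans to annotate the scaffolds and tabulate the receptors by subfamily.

An immediate count could report alleles as receptor expansions. Her guide contains both haplotypes, and scaffolding can transfer that redundancy to clean contigs, falsely duplicating many or most complete BUSCOs along with the receptors.

Before counting, she should sequence a single moth and take one pseudohap2 file as her replacement guide. That file may still contain spare alleles, so she must measure BUSCO duplication, look for half-depth stretches, and compare its length with that moth's k-mer size estimate. Evidence of redundancy calls for Purge Haplotigs and another check. She can then rescaffold and annotate.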